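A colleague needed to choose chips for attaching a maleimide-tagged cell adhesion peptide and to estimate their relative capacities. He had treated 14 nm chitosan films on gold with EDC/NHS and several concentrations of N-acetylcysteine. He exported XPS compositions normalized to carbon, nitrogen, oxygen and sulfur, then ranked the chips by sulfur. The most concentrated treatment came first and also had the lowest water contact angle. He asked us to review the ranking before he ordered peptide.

Ranking capacity by total sulfur is customary, but it assumes that the sulfur sits on chitosan. With an adsorbed film this thin, excess thiol can apparently bind the gold and release the polymer. His favorite chip may have lost much of its coating, and gold-bound sulfur offers no free thiol to a maleimide. The contact angle is no reassurance, because EDC/NHS alone lowers it and it can keep falling after damage begins.

He should first establish which coatings survived. That requires buffer-only and EDC/NHS-only controls, and confirmation that the full reaction mixtures were near pH 6.5, as acid dissolves chitosan. He should measure dry thickness by ellipsometry and restore Au 4f to his composition table. Thickness below the buffer control shows loss, and accompanying growth in gold shows detachment. A shortfall against only the EDC/NHS control may just reflect fewer adducts. Although displacement is an inferred explanation, these checks reveal damage whatever its cause.

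Next he should resolve S 2p into gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV. He must drop every condition with either film loss or thiolate, remembering that films thin before thiolate becomes visible. Those chips get no capacity estimate, even with thiolate subtracted, since what remains may not be on the polymer.

For the rest, he should multiply total sulfur by the 164 eV area fraction and select the lowest concentration where the product flattens. A chip given thiol without coupling agents will help show how much is merely adsorbed. The capacities will be rough, because the signal is weak and includes disulfides, which do not react with maleimide.

Finally, he should soak the selected coating for a week in PBS at 37 °C and remeasure thickness and sulfur. If both hold, he can plan the order around that coating.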